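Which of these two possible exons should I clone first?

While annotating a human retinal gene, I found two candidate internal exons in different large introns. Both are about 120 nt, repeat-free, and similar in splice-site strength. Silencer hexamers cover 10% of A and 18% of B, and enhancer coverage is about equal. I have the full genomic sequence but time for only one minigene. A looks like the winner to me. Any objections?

Picking A now could mean cloning an ordinary piece of a silencer-poor intron and discarding the real exon. Genuine exons usually have fewer silencers than the sequence around them, while pseudo-exons tend to blend in. Your percentages cannot show that difference.

Recalculate coverage on the sense strand without each candidate's outer 3 nt at either end, counting every covered base once. That is De. For Di, pool the coverage of intronic positions −120 to −21 before the candidate and +7 to +106 after it, scanning the windows separately. The score is (De − Di) / max(De, Di), defined as zero if both are zero.

Suppose your percentages survive trimming. If A's flanks were also at 10%, it would score 0, like a typical pseudo-exon. If B's were at 30%, it would score −0.4, like a typical exon, and your choice would flip.

Run enhancers too, where positive is good, though the flanks add less there. Clone whichever stands out more in the right directions. The other could still splice, since rarely included exons often contrast weakly.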